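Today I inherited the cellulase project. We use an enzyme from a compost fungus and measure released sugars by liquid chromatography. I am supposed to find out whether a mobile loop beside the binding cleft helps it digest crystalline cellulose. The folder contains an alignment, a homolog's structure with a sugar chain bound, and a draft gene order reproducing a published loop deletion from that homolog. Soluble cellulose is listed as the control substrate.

What would a weak variant tell me? It would show only that something in the missing stretch mattered. If the published cut includes an ordered hinge residue that positions the sugar chain, I could blame the loop for one lost contact. Activity on soluble cellulose would not settle it, since that contact might matter mainly on the harder material. Normal binding would not prove correct positioning either.

Before ordering, I will put both endpoints on the structure and mark neighboring sugar contacts. My main deletion will stay inside the disordered, variable stretch and keep them all. The published version gets a partner with only the suspect residue put back, and each suspect gets its own alanine mutant in the complete enzyme.

I need enough chromatography time for a thousandfold dilution series of each protein and wild type, so I can compare doses giving equal sugar release. If the interior deletion and add-back digest well and the point mutant struggles, the hinge explains it. If the interior deletion is folded but weak, the body probably helps on this substrate.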